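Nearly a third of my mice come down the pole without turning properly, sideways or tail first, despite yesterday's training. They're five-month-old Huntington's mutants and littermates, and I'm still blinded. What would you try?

I'd give everyone two more training days of three to five trials, since one session often isn't enough. Start them head down, progress to head up just below the top, and stand the pole in their home cage.

- If paws slip, improve the grip by wrapping the pole (about 1 cm by 50 cm) in gauze or cloth tape.
- If later trials are worse, allow five minutes' rest between them.
- If the same mice keep failing while others improve, it may well be the phenotype, so stay blinded and keep them in.

Fix the scoring before unblinding. Film five trials each, give failed turns the cutoff time (commonly 60 seconds) and analyse by ranks. Also report each mouse's proportion of proper turns, which may prove more informative than its times. If yours are BACHD, impaired mice can descend faster than controls, offsetting those cutoff scores. This varies between labs, so check by also comparing controlled descents alone.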